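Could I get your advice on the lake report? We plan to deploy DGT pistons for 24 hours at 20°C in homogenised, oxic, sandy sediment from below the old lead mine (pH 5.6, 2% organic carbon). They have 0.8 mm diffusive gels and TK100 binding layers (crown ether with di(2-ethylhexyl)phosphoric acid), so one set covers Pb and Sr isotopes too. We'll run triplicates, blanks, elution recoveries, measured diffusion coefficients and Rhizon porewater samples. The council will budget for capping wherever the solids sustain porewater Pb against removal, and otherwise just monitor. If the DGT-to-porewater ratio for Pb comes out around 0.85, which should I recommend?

A ratio of 0.85 would ordinarily mean that the solids replenish porewater Pb almost as fast as the device removes it. Diffusion alone would give something nearer 0.1 with your gel and deployment time. Calibration error is unlikely to bridge that gap, given your measured diffusion coefficients and recoveries. Rhizons can under-recover Pb through sorption, but losses would have to be severe to explain it. Competition from calcium or saturation of the resin would lower the ratio, so neither explains a high one.

The binding layer is harder to dismiss. The usual interpretation comes from Chelex devices, which are meant to remove metal while leaving the surrounding chemistry much as it was. TK100 contains an acidic extractant that, in its protonated form, releases hydrogen ions as it takes up cations, including abundant ones such as calcium. Those protons can diffuse back through the gel. Your sandy sediment at pH 5.6 will have essentially no carbonate and only modest buffering from its organic matter. A fall of several tenths of a pH unit at the window could raise dissolved Pb severalfold, because Pb sorption is steeply pH dependent in this range.

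The piston could therefore be leaching some of the Pb that it appears to find naturally resupplied. Rhizons sample the unaffected bulk, while blanks, recoveries and calibration in stirred solution would not reveal this, and triplicates would share the bias. It is only a risk, since mine-affected sediment may well hold enough readily desorbed Pb to give 0.85 honestly. However, it pushes directly towards the expensive decision.

I would recommend neither option on the TK100 ratio alone. Put triplicate sodium-form Chelex pistons into the same sediment during the same deployment, base the council's decision on their ratio, and keep TK100 for the isotopes. Recommend capping if Chelex also gives around 0.8 or more, and monitoring if it shows substantial depletion. I cannot predict the size of the bias, but I am quite sure a capping budget justifies these few extra pistons.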